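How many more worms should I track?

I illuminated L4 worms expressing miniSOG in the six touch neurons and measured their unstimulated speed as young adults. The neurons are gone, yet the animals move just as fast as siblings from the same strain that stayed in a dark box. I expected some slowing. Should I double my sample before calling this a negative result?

Most people would add worms, but no sample size fixes an impaired control. Your boxed siblings also express miniSOG, which can reduce crawling without illumination, so both groups may be slow. Spend the next session comparing boxed carriers with boxed, transgene-free worms of matching background. Record hermaphrodites on food after 30 undisturbed minutes, since these conditions expose the lethargy. If carriers lag, your negative result cannot rule out a role for the neurons. Evidence from different labs is inconsistent, which is why your own strain needs checking.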